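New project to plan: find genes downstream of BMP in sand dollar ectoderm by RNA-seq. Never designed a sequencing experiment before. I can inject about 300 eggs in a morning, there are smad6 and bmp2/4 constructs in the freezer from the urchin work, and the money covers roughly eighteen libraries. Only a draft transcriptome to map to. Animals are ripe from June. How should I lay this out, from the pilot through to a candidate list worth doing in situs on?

I'd compare control, BMP-inhibited and BMP-stimulated embryos at one stage, using soluble treatments to avoid the injection bottleneck.

1. Before June, check your transcriptome for tbx2/3, msx and smad6, and design qPCR primers.
2. Pilot DMH1 (0.25 to 2 µM) and recombinant BMP4 (100 to 1,000 ng/ml) around hatching. Choose the shortest exposure that shifts those markers, favoring direct targets.
3. Collect all three conditions from five independent crosses, about 500 embryos each, with matched vehicle. Fix siblings for in situs.
4. Sequence fifteen stranded libraries at 25 million read pairs, reserving three for failures.
5. Use Salmon, group redundant contigs with Corset, and run DESeq2 with cross as a factor.
6. Pick twenty genes responding oppositely, prioritizing transcription factors and signals. In situs will establish which are ectodermal, and your constructs provide independent validation. Titrate smad6 mRNA first, since high doses also suppress Nodal targets in urchins. Urchin doses may not transfer, so choose one that removes msx but preserves the Nodal target chordin by in situ.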